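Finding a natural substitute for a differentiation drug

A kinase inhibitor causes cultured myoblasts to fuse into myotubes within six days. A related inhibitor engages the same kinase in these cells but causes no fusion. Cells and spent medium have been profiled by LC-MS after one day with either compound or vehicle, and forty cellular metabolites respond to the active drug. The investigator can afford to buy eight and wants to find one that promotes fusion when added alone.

Choose by specificity, because large responses may be unrelated to fusion. Using ANOVA and Tukey's test, rank first the metabolites for which the active drug differs from both controls while the inactive relative resembles vehicle. Include decreases. An exported signal can fall inside cells yet be too dilute outside for automatic peak picking. Integrate each candidate in the raw medium files by mass and retention time, without an intensity threshold. Promote those that rise, and retain undetectable ones. This strategy has limited evidence behind it, and decreases may simply reflect consumption, so test the exact molecules across doses for fusion and viability.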